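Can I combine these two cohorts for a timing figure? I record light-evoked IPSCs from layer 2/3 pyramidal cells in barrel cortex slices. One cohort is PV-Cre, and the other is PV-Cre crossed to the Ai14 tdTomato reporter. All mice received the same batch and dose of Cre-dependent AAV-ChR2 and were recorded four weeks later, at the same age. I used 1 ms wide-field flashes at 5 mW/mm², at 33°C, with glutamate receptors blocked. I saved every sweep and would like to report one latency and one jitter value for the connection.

**Best answer**

The usual approach is to measure each cell's timing and pool cohorts recorded under the same conditions. Its flaw appears when the cohorts get their ChR2 by different routes. A reporter allele such as Ai32 can give later currents than a virus, presumably because lower expression brings axons to threshold later. With strong flashes, that delay can repeat on every sweep, so jitter stays similarly low while the means separate. A pooled latency would then depend on how many cells came from each cohort.

Your reporter, however, is Ai14, which supplies only tdTomato. Every mouse got its ChR2 from the same virus, at the same dose and for the same time. There is no difference in opsin delivery, so go ahead and pool.

1. Confirm from your records that the flash settings, temperature and blockers were the same throughout, and apply one set of recording quality criteria.
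2. On each sweep, measure latency, L, from flash onset to current onset. Use the same onset rule for every cell, and count failures separately.
3. Calculate each cell's mean L. Calculate its jitter as the standard deviation of L across single sweeps, since an averaged trace hides that variation.
4. Plot L against sweep number. A gradual drift inflates the standard deviation, whereas a decline in amplitude need not affect timing.
5. Plot the per-cell values with a different symbol for each cohort, as a routine check for a bad injection or recording day.
6. Report the pooled mean latency and pooled mean jitter, each with a confidence interval, and give the numbers of cells and mice.

You need no latency correction for the reporter cohort. If you later add mice whose ChR2 comes from Ai32, give their latencies a separate column.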